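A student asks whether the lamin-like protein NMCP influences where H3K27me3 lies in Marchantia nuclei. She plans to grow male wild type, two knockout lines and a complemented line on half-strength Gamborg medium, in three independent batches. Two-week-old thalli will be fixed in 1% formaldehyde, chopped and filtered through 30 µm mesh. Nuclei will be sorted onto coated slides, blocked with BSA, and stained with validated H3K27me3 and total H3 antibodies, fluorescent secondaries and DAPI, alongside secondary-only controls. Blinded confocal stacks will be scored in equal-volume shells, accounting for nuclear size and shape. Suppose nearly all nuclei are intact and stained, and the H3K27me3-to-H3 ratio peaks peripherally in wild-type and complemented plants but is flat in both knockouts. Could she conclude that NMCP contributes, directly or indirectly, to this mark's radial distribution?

Antibody fluorescence reflects both the amount of an epitope and how easily it can be reached. A bright nuclear rim could therefore arise from dense peripheral chromatin or from poor penetration, without any real enrichment of H3K27me3. Total H3 staining is subject to broadly the same influences, however, so an evenly distributed mark should give an approximately flat ratio. The two antibodies need not behave identically, but a large difference in penetration is unlikely in isolated, lightly fixed nuclei that nearly all stain.

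Chlorophyll and adhering debris could also add light at the edge. Filtering and sorting remove much of this material, and secondary-only controls would reveal remaining autofluorescence or nonspecific secondary binding. Optical blur or misalignment between channels could distort a boundary ratio, but should not vanish in two knockouts and return with complementation.

Nuclear geometry is a more serious candidate, since losing a lamin-like protein can change size and shape, and smaller nuclei make gradients harder to resolve. The analysis already uses equal-volume shells and accounts for both features. Fragile mutant nuclei might also lose their organisation during chopping, but fixation comes first, and nearly all recovered nuclei are intact. Failed staining cannot readily explain the flat profiles either, given that the knockout nuclei retain signal.

Biological differences unrelated to NMCP appear similarly well covered. Using males throughout avoids comparing different sex chromosomes, and two-week-old vegetative thalli should not contain sperm cells with specialised chromatin. Two knockouts and a rescue make an incidental mutation improbable. NMCP might act through growth, chromatin tethering or deposition of the mark, and the images cannot distinguish these routes, but all fall within a claim of direct or indirect contribution.

She could draw the stated conclusion and should proceed as planned. The remaining risk that staining, optics or isolation produced this whole pattern is low, so she can be fairly confident that NMCP contributes to the radial distribution of H3K27me3 in these thalli.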